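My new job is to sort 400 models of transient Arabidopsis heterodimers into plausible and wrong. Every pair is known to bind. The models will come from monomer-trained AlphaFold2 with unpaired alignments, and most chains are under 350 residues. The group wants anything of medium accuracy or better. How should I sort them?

The handiest scores come from the very program that I'm judging. A method's certainty can flag its triumphs without distinguishing its near misses from its failures. If I sort on pLDDT or pTM, I risk binning medium-accuracy poses along with the rubbish.

What marks a failure here? Often it is two nicely folded chains with hardly any contact. That probably explains why interface energy can beat confidence, even confidence averaged over the interface alone.

I'll run FastRelax with backbone and side-chain coordinate constraints, unramped, then InterfaceAnalyzer with REF15. The most negative cross-interface energies go first, with a provisional line at −16 Rosetta units. Interface pLDDT above 84 will count as support, but won't be required. Not every lab finds that energy wins, so I'll start by trying both scores on solved complexes like ours.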